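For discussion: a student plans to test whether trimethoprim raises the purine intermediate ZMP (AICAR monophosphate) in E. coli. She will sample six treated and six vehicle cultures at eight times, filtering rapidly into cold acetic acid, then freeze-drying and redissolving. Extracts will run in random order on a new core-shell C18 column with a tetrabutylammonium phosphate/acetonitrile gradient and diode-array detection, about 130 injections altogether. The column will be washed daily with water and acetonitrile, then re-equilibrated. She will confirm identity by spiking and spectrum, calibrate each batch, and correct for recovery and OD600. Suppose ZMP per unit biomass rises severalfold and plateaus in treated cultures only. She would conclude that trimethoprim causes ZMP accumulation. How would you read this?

There is a direct mechanism for the proposed result. Trimethoprim inhibits dihydrofolate reductase, depleting the formyl-tetrahydrofolate needed to convert ZMP onward. An earlier purine step also needs folate, but E. coli has a formate-dependent alternative, and histidine synthesis supplies ZMP as well. A rise followed by a plateau is therefore plausible.

The main question is whether treated extracts could read higher for another reason. Trimethoprim can change cell shape and hence biomass per unit OD600, but that error would probably be tens of percent, as a rough estimate, rather than severalfold. Turnover during harvest is limited by rapid filtration into cold acid, and recovery is corrected. Some ZTP might hydrolyse to ZMP, but cold, weak acid is mild, and that ZTP would itself have come from ZMP. Acetic acid is largely removed by freeze-drying, so it should not disturb the separation.

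A treatment-specific peak hiding beneath ZMP would be more serious. However, trimethoprim is a weak base that should behave very differently from a phosphorylated anion under these conditions. Other nucleotides could accumulate, but spiking and the diode-array spectrum together make a large misassignment unlikely.

The column could also drift, since tetrabutylammonium coats the stationary phase, daily washing partly strips it, and phosphate can wear silica. Here the column is re-equilibrated, each batch is calibrated, and treated and vehicle extracts are interspersed. Ageing over about 130 injections might broaden peaks or shift retention, but it has no evident way to produce an ordered time course in treated cultures alone.

None of these risks is likely to explain an effect of this size, so she should go ahead as planned. The stated result would support, with good confidence, the conclusion that trimethoprim causes ZMP accumulation under these growth conditions.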